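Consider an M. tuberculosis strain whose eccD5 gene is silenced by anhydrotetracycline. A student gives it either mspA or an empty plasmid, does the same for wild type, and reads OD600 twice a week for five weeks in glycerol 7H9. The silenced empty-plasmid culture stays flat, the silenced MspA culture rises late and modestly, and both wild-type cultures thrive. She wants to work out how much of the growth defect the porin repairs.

Most people would divide the rescued growth rate by the control rate, perhaps after removing copper. To see why that falls short, write a rough balance:

Observed growth = growth the porin supports − inhibition by the medium.

The ratio measures rescue only when the last term is negligible. Wild type with MspA cannot establish that, because it tolerates metals that inhibit the conditional strain. Probably the porin admits metals that cells with imperfect ESX-5 cannot detoxify, although this is unproven. Nor is the unrepressed MspA strain a clean baseline, since it can suffer too. Its lag behind the unrepressed empty-plasmid strain reveals the inhibition.

Either copper or zinc at 7H9 levels sustains the term, whereas iron does not. It follows that both must be omitted. Build the base from components without the three metals, albumin or Tween, using 0.5% glycerol and 0.01% tyloxapol. Return iron as 40 mg/L ferric ammonium citrate if needed.

Within that medium, full rescue means that silenced MspA cells match unsilenced controls while silenced empty-plasmid cells remain inhibited. These premises come from one strain, so verify them by restoring each metal alone.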